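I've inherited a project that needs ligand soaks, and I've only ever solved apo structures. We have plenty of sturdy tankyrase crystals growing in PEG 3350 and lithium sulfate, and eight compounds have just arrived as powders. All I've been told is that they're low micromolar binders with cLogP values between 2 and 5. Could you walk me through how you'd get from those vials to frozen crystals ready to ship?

I'd make 100 mM stocks in dry DMSO, or 50 mM for stubborn compounds. Spin the vials before opening and freeze spare aliquots.

Dilute to 1 to 2 mM in reservoir solution with 5% final DMSO. Transfer three crystals per compound into 2 µl drops, seal over reservoir, and harvest between one hour and overnight. Try a DMSO-only control first. The greasier compounds may precipitate, but slightly cloudy soaks often work.

Sweep each crystal through soak solution containing 20% glycerol, keeping the compound present so it doesn't wash out. Plunge into liquid nitrogen, load precooled pucks, record positions and pack into a charged dry shipper.

If crystals crack, add compound gradually. If sites come back empty, soak for several days or co-crystallize.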